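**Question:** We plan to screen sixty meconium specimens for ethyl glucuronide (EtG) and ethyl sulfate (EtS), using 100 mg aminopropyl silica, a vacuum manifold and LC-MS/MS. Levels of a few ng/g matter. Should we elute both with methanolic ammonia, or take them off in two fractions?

**Best answer:** Releasing everything at once from a crude extract sends bystander compounds to the detector, where they can smother a response that pure standards give easily. Enzymes can likewise miss a diatom's sugar polymer until it is separated from the rest of the concentrated medium, possibly because other polymers inhibit them.

Your bystanders come from meconium, and methanolic ammonia releases plenty. You would probably lose faint positives.

Take two fractions, using fresh 1 mL portions. After loading, washing with methanol and drying, collect EtS in 5:95 ammonium hydroxide (25%)/acetonitrile. With acetonitrile replacing methanol, EtG and the interferences stay put. Then discard a wash of 1% formic acid in methanol, which at this stage removes interferences and leaves EtG. Rinse with methanol, dry, and collect EtG at 3% acid. Evaporate each fraction on its own.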